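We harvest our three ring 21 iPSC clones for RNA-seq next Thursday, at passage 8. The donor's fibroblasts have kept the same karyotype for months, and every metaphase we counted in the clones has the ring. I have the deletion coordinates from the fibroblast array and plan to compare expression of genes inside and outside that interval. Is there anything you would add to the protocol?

Take DNA from each clone's Thursday harvest and run it on a SNP copy-number array. Rings in iPSCs can lose or duplicate large segments despite stable fibroblasts, and banding may still show a ring in every cell. Genes outside your interval may therefore no longer have two copies.

Convert each segment's calibrated log2 ratio L with C = 2 × 2^L. Group genes as one-copy or two-copy only where C fits within noise, and handle intermediate values and gains separately. Reuse the fibroblast coordinates only in clones whose own array confirms them.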